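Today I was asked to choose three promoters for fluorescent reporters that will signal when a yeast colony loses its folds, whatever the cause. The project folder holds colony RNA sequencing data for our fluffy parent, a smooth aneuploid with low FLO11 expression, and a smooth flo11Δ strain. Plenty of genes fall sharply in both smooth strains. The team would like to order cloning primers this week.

Promoters chosen from that overlap might only report Flo11 loss. Deleting FLO11 changes many genes, including its own regulators, whereas losing folds can change very few. Before ordering, I will profile two independent cis3Δ isolates alongside the other strains. That control has narrow support, so I will confirm that ours are smooth and retain most FLO11 expression. I will keep only promoters whose genes shift by similar amounts in every smooth strain, including the quietest. If none qualifies, I will tell the team that these data offer no general reporter of shape.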